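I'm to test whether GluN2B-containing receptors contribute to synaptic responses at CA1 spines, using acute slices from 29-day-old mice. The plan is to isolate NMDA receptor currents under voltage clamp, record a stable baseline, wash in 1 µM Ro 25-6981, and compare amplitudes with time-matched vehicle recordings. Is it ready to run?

I'll be judging a protein's role while it is still there, and an inhibited protein can carry on with its other jobs. That misleads when the readout depends on one of those jobs. Spine shrinkage is such a readout: agonist-bound GluN2B triggers it without ion flow, so Ro 25-6981 misses the dependence, and a glutamate-site competitor such as conantokin-G is needed.

But I'm measuring current, the very thing Ro 25-6981 reduces. Continued signalling through the receptor's tail doesn't stop the drug from inhibiting the channel, and I'm claiming nothing about structure. I'll run the plan as written, let the drug's effect level off, and report the fall in amplitude relative to vehicle.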